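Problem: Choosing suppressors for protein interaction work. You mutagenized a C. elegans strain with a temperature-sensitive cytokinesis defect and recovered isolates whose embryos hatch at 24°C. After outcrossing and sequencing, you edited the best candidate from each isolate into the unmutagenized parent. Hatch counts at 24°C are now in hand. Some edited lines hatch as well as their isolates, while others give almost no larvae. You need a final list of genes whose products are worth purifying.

Keep the poorly hatching candidates on the list until you have tested them slightly cooler. The screen selected whole genomes, so an isolate may owe its survival to the candidate plus helper variants that persisted through outcrossing. Alone, a real suppressor can improve cytokinesis yet leave nearly every embryo short of surviving at 24°C. Half a degree can reveal its effect.

1. Complete the strain set. Alongside each recreated line, revert the candidate in its isolate and introduce it into wild type.
2. Measure parental hatching in 0.5°C steps down from 24°C until survivors appear. This step matters most, because a small gain in function should show there. No universal offset is known.
3. Assay all strains at that threshold, at 24°C and at the steps between. Start with 24, 23.5 and 23°C. Fix the conditions before scoring, and report them all.
4. Include the parent and isolate at every temperature. Measure temperature at the plates, and keep the stage and duration of the shift constant.
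5. For each mother, divide embryos hatched by embryos laid. Compare strains within each temperature.
6. If the candidate lowers viability by itself, compare the double mutant with the product of the single-mutant viabilities. For example, 0.20 and 0.80 predict 0.16 without interaction.
7. Confirm rescue in independent edited lines, and score cytokinesis directly if possible.

Now draw up the list. Include candidates that rescue only at milder temperatures, since they are partial suppressors by themselves. Loss of rescue after reversion shows that a candidate is necessary in its isolate, and stronger rescue in the isolate than in the recreated line suggests additional contributors. Drop a candidate only if reversion changes nothing and recreation fails even near the parental threshold. Those that already match their isolates at 24°C need no temperature series to qualify.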